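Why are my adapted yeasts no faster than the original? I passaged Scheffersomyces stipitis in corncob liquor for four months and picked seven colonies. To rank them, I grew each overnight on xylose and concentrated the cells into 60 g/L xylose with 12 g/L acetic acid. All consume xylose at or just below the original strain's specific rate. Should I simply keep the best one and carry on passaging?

**Best answer:** Keep all seven for now. Your overnight cultures induced xylose metabolism before the acid arrived. If passaging improved the changeover from glucose under stress, your assay cannot see it.

Repeat with parallel glucose and xylose starters for every strain, including the original, harvested with sugar left over. Calculate specific uptake from inoculation without trimming the lag, and rank the two sets separately. An apparent loser may lead after glucose because it holds its rate while the original slows. This is only thinly documented, but the paired starters will tell you.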